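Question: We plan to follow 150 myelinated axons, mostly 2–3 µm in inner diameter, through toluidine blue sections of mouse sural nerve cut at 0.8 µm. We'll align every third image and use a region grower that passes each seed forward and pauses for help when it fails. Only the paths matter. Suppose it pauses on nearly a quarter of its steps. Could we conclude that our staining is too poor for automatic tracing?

Best answer: Look first at how far each seed has to travel. Your program uses its answer in one image as its starting guess in the next. Any such procedure depends on the target still lying under the guess, and the smaller the target, the less change it takes to break that link. Longer steps mean fewer chances to fail, but they save nothing if each becomes disproportionately riskier.

Your steps are 2.4 µm, and your targets are narrow axon interiors, which probably slip from under the seed through slight wandering, shape change or misalignment. At that spacing, pauses on nearly a quarter of steps are unsurprising without any staining fault. You could end up restaining perfectly usable material.

For axons under about 4 µm, skipping sections increases total corrections, because failures per step climb faster than the number of steps falls. Expect roughly 45% more with every third section, though the evidence is narrow and your program may differ. Plan to trace every 0.8 µm section, even for paths alone. Before blaming the stain, run the same axons over a short stretch at full, half and one-third sampling, with the smallest in their true proportion. Compare total pauses over that length. If spacing is responsible, the full series should need the fewest.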